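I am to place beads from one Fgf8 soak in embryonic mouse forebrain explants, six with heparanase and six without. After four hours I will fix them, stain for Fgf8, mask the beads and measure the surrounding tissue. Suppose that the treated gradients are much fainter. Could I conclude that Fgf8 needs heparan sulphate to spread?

I would be judging a moving process by its last frame. Whatever builds up early can drain away before anyone looks. Induced gene deletion in mouse testes has this problem: cells lacking an essential protein die, so a late sample suggests that deletion barely worked.

My early event is spread from the bead, and if the supply dwindles, I could mistake protein that came and went for protein that never moved. In heparanase-treated forebrain, bead Fgf8 does roughly halve by four hours, perhaps through faster release or lower stability. The gradient, above control at one hour, nearly vanishes.

So equal soaking won't justify that conclusion. I'll add fixations at one and two hours, measure a thin band just inside each bead's edge, and attribute differences to tissue only where bead signals match.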